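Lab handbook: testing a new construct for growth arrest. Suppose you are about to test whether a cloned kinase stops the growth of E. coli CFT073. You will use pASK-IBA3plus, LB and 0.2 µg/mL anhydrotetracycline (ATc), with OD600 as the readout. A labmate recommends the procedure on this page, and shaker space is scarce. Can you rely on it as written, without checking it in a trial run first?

Yes. The procedure is to induce at OD600 0.5 and compare with the empty vector, and it is established for your strain, plasmid, medium and dose. You need no separate trial, and the controls you do need are part of the assay.

Timing matters most. CFT073 carrying empty pASK-IBA3plus grows more slowly if it meets this much ATc at inoculation, so poor growth after early induction cannot simply be credited to an insert. If it meets the ATc at OD600 0.5, there is no detectable penalty.

1. Set up three independent cultures each of the kinase strain, the empty-vector strain and the plasmid-free parent. The parent shows the response to ATc alone. It cannot replace the empty vector, because early ATc does not significantly slow it.
2. Grow them all without inducer. This keeps the vector-dependent slowdown out of your curves.
3. Split each culture when it reaches OD600 0.5, and add 0.2 µg/mL ATc to one portion. Enough growth remains for an arrest to be obvious, and the untreated portion shows what that culture would otherwise have done.
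4. Follow OD600 and confirm that the induced empty vector tracks its uninduced partner. This shows within the experiment itself that your reference is sound.
5. Measure the kinase's effect against the empty vector induced at the same density. These cultures share the backbone, dose and growth stage, leaving the insert as the difference between them.

This assurance applies to strong inhibition, as a subtle effect may not emerge in the few doublings left. It also does not transfer automatically to BL21, K-12 or another medium, where this schedule is a starting point to be verified at step 4. For your arrest test in CFT073, book the shaker once and run the full assay with all five steps.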